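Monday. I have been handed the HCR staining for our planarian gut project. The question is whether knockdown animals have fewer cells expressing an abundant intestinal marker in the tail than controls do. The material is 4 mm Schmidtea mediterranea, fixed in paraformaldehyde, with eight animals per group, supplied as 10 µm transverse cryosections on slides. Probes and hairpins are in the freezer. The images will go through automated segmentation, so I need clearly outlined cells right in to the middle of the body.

My first thought is whether the gut cells will be too dim. That happens in whole planarians, where reagents must cross many layers of fixed tissue. For a whole mount I would use DEEP-Clear S1 after bleaching, for 30 minutes at 37°C, since proteinase K mostly improves access and does little for brightness. I would also wash out the probes at room temperature to keep more signal.

But these are 10 µm sections, roughly one cell thick. The middle of the body is exposed on the cut face just as the epidermis is. There is no buried interior to reach, and the transcript is abundant, so I have no reason to rework the procedure.

I will run our ordinary HCR protocol for sections, with its usual permeabilization, washes and mountant. Control and knockdown slides will go through together, along with a no-probe slide. I will image matched tail positions at the same settings, check a few segmented fields by eye, and compare counts per tissue area with the animal as the replicate.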